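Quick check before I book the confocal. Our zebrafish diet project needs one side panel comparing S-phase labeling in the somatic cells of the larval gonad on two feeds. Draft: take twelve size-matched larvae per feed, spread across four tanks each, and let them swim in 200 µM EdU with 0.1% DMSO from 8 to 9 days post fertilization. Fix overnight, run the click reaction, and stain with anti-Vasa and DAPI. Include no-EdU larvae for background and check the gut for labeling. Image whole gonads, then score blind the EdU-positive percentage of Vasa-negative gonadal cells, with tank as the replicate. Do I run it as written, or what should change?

The label deserves the first look, because EdU can damage DNA and slow cycling cells as well as mark them. A day's immersion at 200 µM is a reasonable exposure for larvae, however, whose tissues see less than the bath concentration, and immediate fixation leaves little time for delayed toxicity. The result counts cells that passed through S phase during that day, together with their daughters, which suits a comparison of labeling. DMSO at 0.1% is low and identical in both groups.

The feeds could conceivably alter EdU availability by supplying nucleosides or changing how much water the larvae swallow. Nothing stated suggests such a difference, and scoring nuclei as positive or negative tolerates moderate variation in brightness. The gut check would expose a gross delivery failure. Food can also fluoresce in the intestine beside the gonad, but optical sectioning, nuclear localization and the no-EdU larvae deal with that.

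Copper in the click reaction can damage fluorescent proteins and some epitopes, but Vasa is being detected by antibody afterward, a conventional order. Vasa-negative status alone does not make a cell gonadal, and the organ is tiny at this age. Whole-gonad stacks with DAPI nevertheless show the somatic cells around the germ cells, and blind scoring keeps doubtful boundary calls from favoring either feed.

Size matching could understate an effect that operates through overall growth, but it makes this a fair comparison between similarly sized larvae. Tank is the correct replicate. Four tanks of three larvae per feed will resolve only a fairly substantial difference, which is proportionate for a side panel.

Run it as written and book the confocal. I am fairly confident that the design will give an interpretable comparison, and none of these concerns justifies a change or another control.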